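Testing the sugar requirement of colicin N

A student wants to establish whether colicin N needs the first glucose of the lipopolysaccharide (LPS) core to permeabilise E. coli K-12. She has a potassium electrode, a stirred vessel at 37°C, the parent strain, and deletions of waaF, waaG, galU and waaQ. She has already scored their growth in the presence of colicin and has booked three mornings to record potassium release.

Take negative controls from transferases acting at or before the sugar, and verify them with the electrode. ΔwaaF, blocked at the second heptose, is safest. ΔwaaG, blocked at the first glucose, suits short recordings.

Deleting galU is not equivalent, because it removes a supplier of UDP-glucose while leaving the transferase intact. Its efflux is nearly normal, probably because some receptor survives, and could wrongly suggest that glucose is dispensable. Growth scores mislead in both directions: partly sensitive ΔwaaG gives no efflux, partly sensitive ΔgalU responds strongly, and the sensitive branch mutant ΔwaaQ responds only moderately.

Suspend five billion washed, mid-log cells in 6 ml of low-salt buffer. Allow about five minutes for potassium uptake. One minute after the baseline steadies, add 0.83 pmol of colicin, or 100 molecules per cell. Record every five seconds for seven minutes.

Zero at addition, subtract untreated drift, and divide each initial slope by the parent's. Across three independent runs, a non-responder must match its untreated control. These rankings rest on one low dose, so pilot any other.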